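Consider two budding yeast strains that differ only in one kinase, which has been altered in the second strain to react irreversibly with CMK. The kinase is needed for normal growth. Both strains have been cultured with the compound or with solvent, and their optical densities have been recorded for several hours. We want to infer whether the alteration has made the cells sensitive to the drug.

Most people would first fit a growth rate to each curve. To see what that measures, let untreated cells grow at rate r, and suppose the drug lowers this by a fraction f for a time τ. If growth then resumes, at a later time T,

ln(N/N₀) = r(1 − f)τ + r(T − τ).

The average rate relative to the control is therefore 1 − fτ/T. In liquid, recovery can begin within one cell cycle, around 60–90 minutes. When T is much longer, even complete initial inhibition leaves a ratio near one.

This simplified model shows that τ must be comparable to T. Agar can achieve that by sustaining inhibition for days. The likely, unproven reason is that a few cells have enough drug around them to keep inactivating newly made kinase. The procedure follows from this.

1. Add 10 mM CMK at 1:1,000 to cooled YPD agar to give 10 µM. Make control plates with 0.1% DMSO.
2. Equalize the strains' densities and spot threefold dilutions on both media, continuing to isolated colonies.
3. Grow at 30°C, photographing daily for two to three days.
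4. Score colony size and the last growing dilution relative to each strain's solvent control, since the mutations may themselves change r. Only the altered strain should suffer, with little or no growth for an essential kinase and smaller colonies for a nonessential one.

In liquid, one can instead shorten T by adding 20 µM CMK to log-phase cells and immunoblotting substrate phosphorylation at zero and 15 minutes. One can also try extending τ by redosing both strains every 20–30 minutes, with a blot to verify it.

The duration τ is not universal, and findings differ among laboratories. Estimate yours by sampling through 90 minutes, and compare plates with broth.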